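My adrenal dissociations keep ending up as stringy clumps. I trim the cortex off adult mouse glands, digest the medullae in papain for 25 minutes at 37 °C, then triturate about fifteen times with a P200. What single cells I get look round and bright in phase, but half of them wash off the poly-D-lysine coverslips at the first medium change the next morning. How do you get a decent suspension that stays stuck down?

The strings are most likely DNA from ruptured cells, so add DNase and triturate more gently.

- Include DNase I at about 50 µg/ml during digestion and trituration, with magnesium present.
- Use five to eight slow strokes with a fire-polished pipette. Let pieces settle, collect the supernatant and rework only the remainder. If they resist, add 1 mg/ml collagenase to the digest.
- Wash the papain out with serum-containing medium, since carryover hinders attachment.
- Coat the rinsed poly-D-lysine with 10 µg/ml laminin, or try thin Matrigel if that fails.
- Plate in a 30 to 50 µl drop and allow 45 to 60 minutes in the incubator before topping up.

Skip the next morning's change, as chromaffin cells attach slowly. At 48 hours, replace half the medium down the well wall.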